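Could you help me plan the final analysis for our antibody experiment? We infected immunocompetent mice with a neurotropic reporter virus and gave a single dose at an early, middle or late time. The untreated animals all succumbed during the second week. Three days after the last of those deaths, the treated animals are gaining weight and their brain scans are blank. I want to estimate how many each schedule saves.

Extend follow-up to several months before counting any mouse as saved. One dose may simply postpone illness despite intact immunity, and blank scans and weight gain fit that outcome too. Virus can resurge two to three weeks after treatment, with some deaths coming over two months after infection.

Keep imaging the inoculation site, spine and brain, and treat rising brain signal as a warning. Then compare final survival schedule by schedule. Earlier dosing usually wins, but findings vary between laboratories, so verify both timing and durability with your virus and antibody.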